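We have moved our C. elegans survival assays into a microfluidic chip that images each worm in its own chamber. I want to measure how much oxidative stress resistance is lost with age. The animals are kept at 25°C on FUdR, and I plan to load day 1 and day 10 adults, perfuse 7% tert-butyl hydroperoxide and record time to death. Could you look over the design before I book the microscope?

Each death time reflects how much oxidant enters a worm and how well the worm defends itself. Both can change with age, so resistance may climb before it falls. In severe peroxide, the climb can last until about day 10, which could put your "old" group at the peak. That rise persists with impaired feeding and depends on SKN-1 and autophagy, pointing to real defenses.

1. Sample days 1, 3, 5, 8, 10 and 12, adding later ages until resistance clearly drops.
2. Stagger cohorts so that all ages receive the same fresh solution together. Record hours since the final molt.
3. Run at least three biological replicates of twenty worms per age.
4. Calculate loss as 1 − (old median survival ÷ peak median survival).
5. Cross-check with chronic paraquat and heat.

Expect the peak to depend on the stressor. It can fall near day 6 at 42°C and near day 3 on acute juglone, where day 1 can rank below day 12. Laboratories disagree about these early rises, so pilot the series in your chip first.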